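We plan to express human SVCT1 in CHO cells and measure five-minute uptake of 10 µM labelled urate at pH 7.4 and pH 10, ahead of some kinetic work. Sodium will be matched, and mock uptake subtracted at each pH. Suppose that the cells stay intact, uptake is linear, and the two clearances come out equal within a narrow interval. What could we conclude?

You would be changing the substrate's charge and the protein's surroundings together, and reading one net rate. It is tempting to judge that rate against a calculated loss. But if the calculation rests on untested premises, disagreement with it identifies neither an artefact nor a mechanism.

At pH 10 about half of urate is dianion, and adding alkaline stress suggests that well under half the uptake should survive. Equality might then persuade you that the assay had failed, or that the dianion must be carried. Neither follows. Roughly unchanged uptake is how SVCT1 behaves over five minutes in HEK293 cells, for reasons still unknown. Your result would extend that to CHO cells, where at present it is only a reasonable expectation.

You could conclude that Vmax/Km is similar in the two buffers, though both constants might have shifted together. That is enough to justify using pH 10 to dissolve more urate. Keep the five-minute exposure, buffer with 20 mM CAPS, and take the series to 1.5 mM. Multiply clearance by total urate concentration, with no discount for dianion or stress, and present the fitted constants as pH 10 measurements.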